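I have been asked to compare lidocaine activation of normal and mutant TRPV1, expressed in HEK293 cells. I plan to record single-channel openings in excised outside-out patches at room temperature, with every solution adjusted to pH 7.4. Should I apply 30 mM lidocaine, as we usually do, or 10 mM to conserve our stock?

The obvious worry is that acid from the hydrochloride will open TRPV1, but the pH adjustment deals with that.

More interesting is that I am judging a damaged component under a strong stimulus. If something else can generate my signal, the damage will be hidden. Bacteria without their transferrin receptor can still grow on transferrin, probably by collecting stray iron through another transporter.

Lidocaine sets this trap in mouse sciatic nerve. At 10 mM, losing TRPV1 or TRPA1 removes over 90% of CGRP secretion, but at 30 mM channel-independent release, partly from internal calcium stores, makes the genotypes converge.

That requires a downstream outcome fed by a second source. My excised patch has no secretion step, and I am watching the channel's own openings. Patch recordings can need the higher concentration, so I will use 30 mM and compare open probabilities as usual.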